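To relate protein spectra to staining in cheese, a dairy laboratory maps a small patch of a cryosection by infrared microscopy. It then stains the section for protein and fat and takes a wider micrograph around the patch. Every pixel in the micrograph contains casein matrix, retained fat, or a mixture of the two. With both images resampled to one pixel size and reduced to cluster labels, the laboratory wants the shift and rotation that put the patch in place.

Local composition determines both the spectral class x and the color class y. For a trial placement covering N pixels, consider two models. Linked labels occur with the observed joint frequency p(x,y), whereas unrelated labels occur with frequency p(x)p(y). Treating pixels as independent draws, the log likelihood ratio is

N·Σ p(x,y)·log[p(x,y)/(p(x)p(y))].

This is N times the mutual information. With the patch kept wholly inside the micrograph, N is fixed, so maximizing mutual information selects the strongest association.

That association can mislead when some labels represent bare slide. Sample classes may happen to line up with glass, giving an impossible placement a high score. Restricted mutual information handles this by identifying background in each image and softly penalizing sample–background pairs.

In this micrograph every pixel holds cheese, including those in the mapped patch. All classes represent material, and the penalty would be zero throughout the search. The ordinary score is therefore appropriate. Evaluate the sum over shifts and rotations, select its maximum, and verify that the fat domains coincide.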